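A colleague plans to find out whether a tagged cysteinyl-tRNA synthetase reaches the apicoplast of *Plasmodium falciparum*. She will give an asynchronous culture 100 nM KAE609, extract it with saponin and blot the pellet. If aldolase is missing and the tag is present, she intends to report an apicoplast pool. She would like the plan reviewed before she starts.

Checking that aldolase has gone is the natural first move, and it is necessary, but it cannot support this conclusion. In this assay, at least one cytosolic enzyme is only partly released at 100 nM, a dose that can clear aldolase. That enzyme leaves completely at 1 µM, while apicoplast and mitochondrial signals stay strong. Her band could simply be leftover cytosol.

She should use synchronized trophozoites of about 30–34 h in normal-sodium medium, since rings do not become saponin-sensitive. Have her treat 1 × 10^7 infected cells each with 0, 100 nM and 1 µM KAE609 for 2 h, add 0.05% saponin from a validated lot and wash twice with PBS. Aldolase should vanish only with drug, and the membrane protein EXP2 should stay. If aldolase lingers, she should examine stage and saponin before adding more drug.

Loss of the tag at 1 µM indicates cytosolic behavior. Retention makes it a candidate organellar or membrane pool. I recommend judging from that lane and taking any surviving signal forward to imaging with an apicoplast marker.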